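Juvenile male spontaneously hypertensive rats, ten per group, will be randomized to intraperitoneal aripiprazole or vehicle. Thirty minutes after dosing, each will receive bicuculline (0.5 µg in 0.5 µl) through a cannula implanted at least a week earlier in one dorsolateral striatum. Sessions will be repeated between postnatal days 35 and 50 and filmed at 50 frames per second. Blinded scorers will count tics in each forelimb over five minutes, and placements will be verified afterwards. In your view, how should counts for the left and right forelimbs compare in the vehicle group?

Bicuculline blocks GABA-A inhibition locally, and each dorsolateral striatum acts through circuits that mainly control the opposite side of the body. If the counts proved misleading despite correct placements and blinded scoring, the unseen step could be the infusion itself, since every rat receives both a cannula and fluid.

Mechanical irritation would have to produce frequent, repetitive jerks to rival the drug's effect. That is unlikely after a week of recovery and with only 0.5 µl infused. Local damage would more plausibly weaken responses over repeated sessions than create tics or reverse their side.

Histology would also miss drug tracking up the cannula into motor cortex. Some reflux is possible, but that cortex also drives the opposite forelimb. Similar counts on both sides would require widespread or seizure-like activity, which should be uncommon at this dose and visible on video.

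The vehicle group, which still receives bicuculline, should therefore show many more tics in the forelimb opposite the cannula, with few or none on the same side. A left cannula should give mainly right forelimb tics, and a right cannula the reverse. If implant sides vary, counts should be pooled as contralateral and ipsilateral.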